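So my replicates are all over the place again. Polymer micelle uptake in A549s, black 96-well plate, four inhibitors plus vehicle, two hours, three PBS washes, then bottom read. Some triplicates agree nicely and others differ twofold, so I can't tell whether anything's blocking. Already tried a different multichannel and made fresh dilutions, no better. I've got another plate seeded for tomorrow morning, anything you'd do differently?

My best bet is uneven cell loss during washing, especially if the inhibitors loosen attachment. Check wells under the microscope before and after washing. Use warm PBS with calcium and magnesium, dispense slowly down the wall, and remove it by pipette rather than vacuum, leaving equal final volumes.

After reading the micelles, stain with Hoechst 33342 (2 µg/mL, 15 minutes) and normalise each well to that. If the triplicates tighten, cell number was the problem.

Use well scanning, since one central read exaggerates bare patches. Scatter replicates across inner wells, and include cell-free wells with micelles to reveal carryover or sticking to plastic.

If it's still noisy, lyse in 0.5% Triton X-100, read the mixed lysate, and normalise to BCA protein.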